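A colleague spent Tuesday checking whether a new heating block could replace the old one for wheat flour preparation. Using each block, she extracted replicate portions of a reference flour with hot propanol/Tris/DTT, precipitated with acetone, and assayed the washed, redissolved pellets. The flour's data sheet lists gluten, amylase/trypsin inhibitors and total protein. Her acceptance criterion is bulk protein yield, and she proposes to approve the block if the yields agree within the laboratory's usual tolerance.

Her reasoning is sound. Bulk yield misleads when it is taken as proof that amylase/trypsin inhibitors were recovered, since this workflow can lose several that mild ammonium bicarbonate extracts better. That difference is not seen everywhere, so an inhibitor assay would need its own comparison of the two. Her criterion concerns bulk protein itself, which this workflow recovers well and which she measured directly. She should divide recovered protein by flour mass, compare the means and scatter for the two blocks, and approve the new one if it meets the tolerance.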